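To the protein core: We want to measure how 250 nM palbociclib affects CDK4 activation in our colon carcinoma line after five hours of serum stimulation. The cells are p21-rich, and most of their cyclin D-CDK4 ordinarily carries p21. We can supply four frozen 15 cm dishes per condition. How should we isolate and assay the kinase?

Reply: You would be choosing a handle for an enzyme that has several partners. Handles that collect much the same molecules before treatment can collect different ones afterwards, if treatment alters the partnerships.

Your handles are cyclin D and p21. Cyclin alone would make the drug seem ineffective, whereas p21 alone would suggest that activation had dropped throughout the CDK4 pool.

At this dose, cyclin D1 precipitates retain T172 phosphorylation and activity, while p21 precipitates lose signal on both counts. The active kinase is probably p21-free, and washing should release its inhibitor. We will therefore split each lysate among cyclin D1, cyclin D3 and p21 antibodies, and report recovery, activity per CDK4 and the phosphorylated fraction on two-dimensional gels. Please reserve whole lysate for phospho-T826 over total pRb, which will tell you whether the cells were inhibited.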